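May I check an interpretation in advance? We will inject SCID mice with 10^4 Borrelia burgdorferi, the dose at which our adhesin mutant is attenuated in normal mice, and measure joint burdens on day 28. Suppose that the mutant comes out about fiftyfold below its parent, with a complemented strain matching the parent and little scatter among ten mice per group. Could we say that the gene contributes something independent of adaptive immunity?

The obvious objection, that the mutant picked up unrelated damage during construction, would be answered by your complemented strain.

Carrying a dose over to a more permissive host does resemble a risky design, because a strong input can drive impaired and intact systems to the same limit. Harsh chemical stress, for example, hides a delay in forming RNA granules in receptor-depleted prostate cells, probably by overriding the receptor's contribution. In SCID mice, a poor colonizer can likewise draw level, probably at a burden ceiling.

That problem works by erasing a difference, however, and your difference would be plainly present. So yes, you could say it. When the usual dose separates the strains in the immunodeficient host, no titration is needed to show persistence. Run the experiment as planned and report the gap, leaving open an additional role against adaptive responses.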